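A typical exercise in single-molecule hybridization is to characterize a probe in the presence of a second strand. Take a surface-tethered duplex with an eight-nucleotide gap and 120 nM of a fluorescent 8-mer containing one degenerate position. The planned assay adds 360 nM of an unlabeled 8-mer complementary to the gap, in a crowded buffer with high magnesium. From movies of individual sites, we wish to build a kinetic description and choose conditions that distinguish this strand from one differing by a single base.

The simplest description has the competitor occupying empty gaps, making probe events rarer without changing their length. In this kind of system, however, excess matched competitor can markedly shorten the measured dwell, even without a designed toehold. The simple description then overestimates dwells. Evidence is limited and results differ between labs, so the effect must be checked in the system at hand. The competitor may displace bound probe, or it may prevent rapid rebinding that merges several visits into one. The procedure is the same in either case.

First, titrate matched and single-mismatch competitors separately, including zero and 360 nM. Use the actual assay buffer. One workable recipe includes 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Expect binding to decline gradually with matched competitor, and much less with mismatched.

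Second, fit the dwell distribution at each concentration, using two exponentials if necessary. Plot the mean,

τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂),

where a₁ and a₂ are the fractions of events in the two components. This plot determines which model to use.

Third, count localizations and measure event frequency separately. Localizations reflect frequency multiplied by dwell, so their decline cannot by itself demonstrate pure blocking. Take shorter exposures to look for missed brief events, and end with a competitor-free recording to look for lost sites.

Fourth, select the concentration with the greatest contrast between matched and mismatched strands. For 8-mers, use 100–200 nM probe with a threefold competitor excess, as planned here, and retune for longer or more degenerate probes. The matched strand gives the fewest localizations, and this readout is usable whatever causes the drop.

Finally, choose the model. If dwells remain flat while binding falls, blocking is adequate over that range. If they fall, do not assume that either the shortened or the competitor-free value is the intrinsic lifetime, and build the description on the dwells measured at the working concentration.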